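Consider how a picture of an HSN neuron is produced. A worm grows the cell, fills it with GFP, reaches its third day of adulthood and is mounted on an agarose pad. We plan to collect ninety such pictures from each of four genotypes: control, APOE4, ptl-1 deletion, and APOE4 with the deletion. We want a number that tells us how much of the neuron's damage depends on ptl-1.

Each picture combines reporter brightness, pressure from offspring, development and adult damage. We need to isolate the last.

Brightness falls with either APOE4 or the deletion, and the deletion also makes functioning somas look larger. Soma measurements therefore confuse genotype with injury, and any vanished cell needs confirmation by transmitted-light contrast optics.

Offspring hatching inside may deform the neuron, yet discarding those mothers would select for health. We therefore give all imaging groups FUdR from mid-to-late L4.

Development normally sends the proximal axon ventrally, either directly or after an anterior leg. Even with APOE4, nearly all paths are normal at L4. The later excess of extra right angles, 45° stretches and anterior hooks thus reflects adult change, however much it resembles misguidance.

Our number is therefore axons with any such feature divided by axons scored, compared by chi-squared test. Blebbing, beading and absence get their own blinded tally because they appear less dependably.

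Finally, damage should predict failure, so both tallies must follow bagging in untreated siblings. Path scoring has only one laboratory behind it and does not demonstrate cell death.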